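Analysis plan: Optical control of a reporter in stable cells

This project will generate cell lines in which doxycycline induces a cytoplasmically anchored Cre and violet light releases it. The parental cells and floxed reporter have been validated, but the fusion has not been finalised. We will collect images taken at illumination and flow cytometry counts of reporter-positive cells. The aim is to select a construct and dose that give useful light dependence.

Most people would first cage Cre with PhoCl-ERT2 on either side and score green-to-red conversion as activation. However, that arrangement can change colour without producing recombinants, perhaps because each enzyme must be cut twice.

We will therefore evaluate full-length Cre with an unblocked N-terminus, followed by one PhoCl and two ERT2 domains in tandem. Both anchors then leave in a single cleavage. Photoconversion will serve only to check exposure.

Cells will receive 2-10 nM doxycycline for 24 hours, followed by washout and prompt 405 nm illumination. Keeping expression low and short limits the remaining leak.

The primary outcome will be the reporter-positive fraction at five to six days, since next-day counts can miss background. Each dose will have untreated (U), light-only, doxycycline-only (D) and combined-treatment (B) wells. We will select the largest (B − U)/(D − U) that provides enough recombinants, flagging ratios whose denominator is near zero.

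Because the design rests on limited evidence, we will repeat this calibration for each line and reporter.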